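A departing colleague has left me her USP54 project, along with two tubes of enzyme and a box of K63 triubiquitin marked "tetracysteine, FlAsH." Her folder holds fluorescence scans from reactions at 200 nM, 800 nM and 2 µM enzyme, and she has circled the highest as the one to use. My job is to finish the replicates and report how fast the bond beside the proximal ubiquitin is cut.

Why did she need so much enzyme? FlAsH hampers USP54, so her circled condition may simply be compensating for the dye. Replicating it would give me a reproducible underestimate, and I have no trustworthy factor to correct it by.

That means rebuilding, tedious as it is. I need a proximal ubiquitin with one cysteine in a short C-terminal tail, assembled into chains and conjugated to TAMRA–maleimide. My first gel will be a Coomassie comparison with unlabeled triubiquitin, treated identically. If they keep pace, I will settle on an enzyme concentration from the unlabeled reactions and start the replicates.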